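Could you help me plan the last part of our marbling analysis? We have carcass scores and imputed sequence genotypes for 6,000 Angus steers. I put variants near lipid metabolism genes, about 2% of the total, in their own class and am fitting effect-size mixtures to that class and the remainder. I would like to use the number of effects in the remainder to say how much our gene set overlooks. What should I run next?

First find out what that number would be if you had overlooked nothing. BayesRC-type models can shift tiny effects onto linked outside variants, sometimes by the hundreds and sometimes by the thousands, so another population's baseline won't do.

Generate replicate marbling scores from your steers' genotypes at your estimated heritability, using only lipid-class causes, and rerun your analysis. Then move, say, 10%, 25% and 50% of causes outside. Present all versions resembling your counts by class and component. Should the lipid-only version qualify, your counts cannot show whether anything was overlooked.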